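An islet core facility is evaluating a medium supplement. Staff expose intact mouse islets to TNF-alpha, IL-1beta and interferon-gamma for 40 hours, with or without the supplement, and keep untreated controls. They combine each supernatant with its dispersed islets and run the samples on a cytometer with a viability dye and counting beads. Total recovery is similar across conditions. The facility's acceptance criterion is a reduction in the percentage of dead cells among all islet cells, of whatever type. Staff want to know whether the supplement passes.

Question 1. When would a viability dye alone be inadequate for treated islets?

It would be inadequate if staff wanted to say that beta cells had died or been rescued. Cytokines can kill both beta and non-beta cells, as can streptozotocin just above its narrow selective range. Any claim about one type requires a marker and separate living counts at the dose used.

Question 2. Does that difficulty affect this decision?

No. The criterion covers all islet cells, so a dead alpha cell counts just as a dead beta cell does. Nothing is being assumed about which type the cytokines attack, and the dye measures exactly the quantity required.

Question 3. How should staff reach their verdict?

They should exclude debris, beads and doublets, then calculate 100 × dead cells / (living cells + dead cells). They should compare cytokines plus supplement with cytokines alone across independent islet preparations, using untreated islets to show background death. If the percentage falls reproducibly, the supplement passes and can be described as reducing overall islet cell death.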